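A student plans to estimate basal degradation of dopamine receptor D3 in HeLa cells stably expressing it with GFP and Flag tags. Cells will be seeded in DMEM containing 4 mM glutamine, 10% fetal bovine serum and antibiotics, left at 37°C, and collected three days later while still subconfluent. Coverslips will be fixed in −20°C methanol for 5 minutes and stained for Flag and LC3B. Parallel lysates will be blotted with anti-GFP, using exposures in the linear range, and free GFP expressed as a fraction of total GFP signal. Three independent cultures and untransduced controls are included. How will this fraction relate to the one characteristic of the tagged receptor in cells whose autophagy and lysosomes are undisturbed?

GFP resists lysosomal proteases better than the receptor does, so the free GFP fraction in untreated, subconfluent cells would appear to be a reasonable index of basal receptor degradation.

That requires the medium to leave lysosomes undisturbed for three days. Glutamine decomposes spontaneously to pyroglutamate and ammonia, at very roughly 5–10% per day at 37°C. Starting from 4 mM, this yields about 0.5–1 mM ammonia by harvest. HeLa cells release more by metabolising glutamine, and stored medium may already contain some, so a total of around 1–2 mM is plausible.

This reaches the range in which ammonia can stimulate autophagy and begin to raise lysosomal pH. Both effects favour free GFP, since more cargo may arrive while mildly impaired lysosomes still cleave the fusion but clear the released GFP more slowly. Strong inhibition could prevent cleavage altogether, but that generally takes much higher concentrations.

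The controls would not expose this bias. All three cultures accumulate ammonia, untransduced cells establish only antibody specificity, and LC3B staining has no low-ammonia reference.

The measured fraction will therefore probably exceed the undisturbed value, by an amount this design cannot establish. To approach a true baseline, the student should use fresh medium containing a stable glutamine dipeptide, replace it daily and again several hours before harvest, and compare these cells with unfed cultures while measuring ammonia in both media.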